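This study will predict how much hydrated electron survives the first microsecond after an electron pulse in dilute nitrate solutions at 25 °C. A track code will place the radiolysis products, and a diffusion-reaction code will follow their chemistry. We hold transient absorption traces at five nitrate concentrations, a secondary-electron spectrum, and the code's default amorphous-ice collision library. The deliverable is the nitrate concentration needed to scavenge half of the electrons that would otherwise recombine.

The default library comes from ice, and it sets the starting separations that govern recombination. Even correctly treated as isotropic momentum-transfer values, its elastic cross sections deflect electrons too weakly for liquid water, especially below 20 eV. Electrons would start too far from their partners, understating recombination and biasing the nitrate estimate. No single multiplier repairs all energies.

We will therefore settle transport before running chemistry:

1. We will convert liquid-microjet-derived elastic mean free paths using σ_el = 1/(nλ_el), with n = 33.4 nm⁻³.
2. We will draw deflections from their matching (dσ/dΩ)sin θ distributions, with uniform azimuth.
3. We will check photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of 7–8 nm, first at 8–14 eV and then over our spectrum.
4. If distances remain long around 5–15 eV, we will examine transient anion capture before altering elastic inputs. Capture strength is fitted, so we will report the nitrate estimate with and without it.

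Results differ among laboratories, so these checks must pass in our own code before we predict scavenging.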